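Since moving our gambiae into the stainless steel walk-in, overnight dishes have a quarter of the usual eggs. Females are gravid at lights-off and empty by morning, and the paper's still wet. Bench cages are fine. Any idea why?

They're most likely laying on the steel floor. Gravid gambiae find water partly by sight, and reflective metal probably passes for a huge puddle, while a small unlit dish is easy to miss. Since the females empty overnight, the paper stays wet and the bench cages are fine, the missing eggs are probably somewhere in the walk-in.

There are three possibilities worth checking, likeliest first:

- The shiny surface is competing with the dish. Keep a dim, cool lamp aimed at the dish through the dark hours to draw laying onto it. There's no established brightness, so start with the faintest light that picks out the dish, with little spill onto the steel.
- Other water is drawing them away. Look for condensation, humidifier puddles, drains and dripping sugar wicks, and dry or screen these before lights-off.
- Ants or cockroaches are taking the eggs. This is much less likely, but sticky traps will reveal them, and standing the dish on a support ringed with petroleum jelly helps keep them out.

The quickest check is to wipe the floor with damp white tissue the morning after a collection, before anyone cleans, using separate pieces for dry steel and wet spots. Under a dissecting microscope, the eggs are black, boat-shaped and about half a millimetre long, though dried ones may have collapsed. Eggs scattered over dry steel point to reflection, while clusters in damp places point to competing water. If you find none, check the lower walls and then set the traps.

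For your next collection, put out three or four dark dishes, 15 to 20 cm across, each with about a centimetre of your usual water and a strip of filter paper around the edge. Place them under the lamp before dusk, near where females rest and away from fans. Keep the normal room light cycle, making sure the timer doesn't cut the lamp's power. Put 30 females from the same feed in a bench cage too, so you can compare eggs per female.

If eggs still land on the steel, cover the floor and any low ledges with dry, matt white paper or cloth. If yields stay low, or you need eggs urgently, move the gravid females into bench cages for laying. Don't count on rescuing eggs from the floor, as they survive drying poorly.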